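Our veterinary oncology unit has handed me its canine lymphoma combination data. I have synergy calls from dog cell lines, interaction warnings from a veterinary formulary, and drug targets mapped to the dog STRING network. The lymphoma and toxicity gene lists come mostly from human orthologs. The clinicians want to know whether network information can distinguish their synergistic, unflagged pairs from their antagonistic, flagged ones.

I must avoid treating a short path to toxicity genes as evidence of harm. With human anticancer pairs, raw separation tends to place the synergistic, unflagged ones nearer to toxicity and disease genes together. Whether dogs show the same pattern is uncertain, so I'll plot both distances by group. I'll include irrelevant gene sets and random targets of matching number and degree, to examine the untested idea that some pairs are just near everything. Even corrected distances may not point the intuitive way.

My main analysis will ask where a signal from the targets accumulates. I'll keep dog network edges scoring over 400 and spread the starting probability, p₀, evenly across each pair's combined targets. With W as the normalized adjacency matrix, I'll update p ← 0.5Wp + 0.5p₀ until convergence.

After dropping the targets themselves, I'll sort the remaining probabilities and cut at the elbow, where the curve is farthest from the chord between its ends. The genes above it go into positive-tailed preranked enrichment against separate lymphoma and toxicity sets, each with 5–500 members after mapping.

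Rank-sum tests on the normalized scores will show whether synergistic pairs lean toward lymphoma genes and flagged pairs toward liver injury and general toxicity. I'll inspect the opposite direction too. Heart and nerve sets can stay backward even now, so I'll check what they share with the lymphoma list.

For prediction, I'll confine set selection and cutoff tuning to training folds, keeping sets with the expected direction and maximizing balanced accuracy. Exceeding a cutoff earns +1 for a disease set and −1 for a toxicity set, and falling below earns the opposite. Averaging within and then across the two categories gives a score, with positive meaning predicted effective.

The clinicians need to see how many withheld adverse pairs this misses. I'll also tell them that these groups cannot disentangle safety from synergy, and that generic warnings say little about particular organs.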